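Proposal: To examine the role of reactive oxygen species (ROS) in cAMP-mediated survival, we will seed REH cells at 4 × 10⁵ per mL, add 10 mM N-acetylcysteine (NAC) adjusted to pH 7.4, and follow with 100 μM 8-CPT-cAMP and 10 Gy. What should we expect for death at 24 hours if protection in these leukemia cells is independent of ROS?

Review: NAC's acidity is the familiar objection, and your pH adjustment answers it. Predicting no change, however, assumes that the inhibitor has just one way of influencing the endpoint. Where it has two, the readout merges them under the intended target's name. A bicarbonate uptake blocker briefly raises the current across airway cells, probably by opening chloride channels, and so distorts estimates of its own inhibition.

In your system the second influence is known to increase death. NAC and 8-CPT-cAMP are jointly apoptotic, although neither is alone, and ROS removal apparently isn't why. Expect roughly two thirds of the cells to die, well above radiation alone, even if ROS are irrelevant to protection. Both hypotheses therefore predict an apparent loss of protection.

Rewrite the aim around a one-hour pretreatment with 100 μM ascorbate. Give vehicle, agonist, scavenger and the combination each an unirradiated counterpart, and require the unirradiated combination to be nontoxic. Define killing as 1 − (irradiated viability / matched unirradiated viability). ROS independence then predicts that the agonist will still reduce killing when ascorbate has measurably lowered ROS.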